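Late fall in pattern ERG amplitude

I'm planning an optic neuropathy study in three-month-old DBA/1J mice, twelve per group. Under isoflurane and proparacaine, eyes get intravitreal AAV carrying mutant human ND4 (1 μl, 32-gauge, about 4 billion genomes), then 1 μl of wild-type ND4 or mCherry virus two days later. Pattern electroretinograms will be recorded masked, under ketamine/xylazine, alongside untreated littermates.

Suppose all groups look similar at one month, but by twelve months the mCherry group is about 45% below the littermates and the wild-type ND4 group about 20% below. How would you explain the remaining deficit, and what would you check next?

The pattern electroretinogram depends on functioning retinal ganglion cells, but also on a sharp retinal image and intact outer retinal input. A lower amplitude can therefore reflect lost cells, living but impaired cells, or poorer optics. Age-matched littermates account for ordinary ageing, and DBA/1J is not the DBA/2J strain known for pigmentary glaucoma.

Two injections in two days could themselves injure the retina, since each microlitre is a substantial addition to a mouse vitreous. To explain the residual deficit, however, that injury would have to remove about a fifth of the response. Pressure or needle damage of that size should already be apparent at one month, when the groups are similar. Both treated groups also receive two injections, so the procedure does not explain the gap between them.

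A slowly developing cataract after lens contact could escape the early recording and reduce pattern contrast later. It would need to be common or severe to lower the group mean by 20%, and would more likely affect a few identifiable eyes. A slit-lamp examination can settle that.

If wild-type ND4 did nothing, both injected groups should fall by about 45%. Instead, a little over half of the deficit is prevented. The likeliest explanation for the remainder is incomplete rescue of a progressive mutant ND4 injury. Some ganglion cells will receive the mutant vector with little or none of the second, and in cells receiving both, the mutant protein remains to compete with wild type.

The next check is ganglion cell survival, using OCT followed by RBPMS counts and optic nerve axon counts, together with the distribution and relative expression of the two transgenes. Cell loss where wild-type expression is sparse would indicate inadequate coverage, whereas preserved counts would suggest persistent dysfunction. Clear lenses and a normal flash electroretinogram would support a ganglion cell origin.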